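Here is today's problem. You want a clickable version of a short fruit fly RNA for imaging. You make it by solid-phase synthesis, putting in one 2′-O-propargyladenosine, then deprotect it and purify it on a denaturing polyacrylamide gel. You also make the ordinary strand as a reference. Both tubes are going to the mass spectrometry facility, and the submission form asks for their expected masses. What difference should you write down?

Before you add anything up, ask where the propargyl group sits. When it is on N3 of adenosine, it makes C2 vulnerable to water. The ring opens to a formamide at +56 Da and then loses formyl, so RNA that was +38 in the crude mixture comes off the gel at +28. That aminoimidazole still clicks, although you can easily overlook it at 260 nm. Methyl and allyl at N3 make the same journey only in part.

Now look at our strand. Its propargyl is on the ribose 2′ oxygen, and the building block fixed that position. The adenine has not been alkylated, so nothing has primed it to open. This isomer is stable through the gel.

So do the ordinary sum. Replacing one hydrogen with propargyl adds 38.02 Da, and that is the difference you write on the form. When the spectra come back, subtract the reference mass from the product mass. If the answer matches within the instrument's tolerance, accept the strand and get on with attaching your dye.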